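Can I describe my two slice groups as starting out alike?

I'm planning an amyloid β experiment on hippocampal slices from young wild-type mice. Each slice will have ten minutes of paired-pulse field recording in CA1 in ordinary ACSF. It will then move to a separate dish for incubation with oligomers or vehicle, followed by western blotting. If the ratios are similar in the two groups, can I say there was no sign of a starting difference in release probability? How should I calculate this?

Calculate one ordinary paired-pulse ratio per slice and compare the groups directly. That supports the statement you want to make.

Matching ratios become misleading when hippocampal synapses have been exposed to amyloid β oligomers, since low doses can increase release without shifting the ratio. Results there vary between labs and doses, which is why people studying treated tissue should check release by imaging their own preparation. Your recordings finish before the slices meet the peptide, and the mice do not overproduce it. However oligomers act on the ratio, they cannot affect sweeps collected beforehand.

The usual procedure is as follows:

1. Assign slices to their later treatments at random, with each mouse contributing to both groups.
2. Place the electrodes consistently in stratum radiatum, and choose a stimulus that gives a clear response without a population spike contaminating the slope.
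3. Use the same temperature, ACSF and pulse interval throughout. Pairs 50 ms apart, delivered every 15 seconds, are suitable.
4. Once responses are stable, collect your ten minutes and average the sweeps for each slice.
5. Measure the initial slope of each response, using equivalent windows after the fibre volley.
6. Divide the second slope by the first.
7. Estimate the difference between the groups and its confidence interval, accounting for mouse. A simple way is to average each animal's slices within each group and make a paired comparison.
8. Plot the individual values with the group means so that readers can see the spread.

With random allocation, you should expect a difference close to zero. Given that result, write that baseline paired-pulse ratios were similar, with no indication of a difference in release probability before treatment, and go on to analyse the blots.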